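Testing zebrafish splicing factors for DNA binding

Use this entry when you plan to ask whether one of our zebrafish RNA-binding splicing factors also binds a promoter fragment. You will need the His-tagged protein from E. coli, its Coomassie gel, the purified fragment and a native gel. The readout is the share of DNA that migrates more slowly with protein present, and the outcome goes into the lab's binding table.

1. Remove RNA before adding probe, unless the batch is already proven RNA-free. Start from 0.5 units RNase A and 20 units RNase T1 per 500 ng protein, at 37°C for 30 minutes. Various RNA-binding proteins retain bacterial RNA despite looking pure by Coomassie. In coilin it even survives SDS gel purification and masks DNA binding. Those two effects aren't established elsewhere, so test for masking here.
2. Run a mock-incubated aliquot alongside, to see what digestion changes.
3. Load probe with RNases alone, because RNase A can bind DNA.
4. Load treated protein alone, because surviving bacterial DNA can imitate a complex.
5. Check solubility and look for RNA on stained agarose, because digestion can precipitate protein or be incomplete. With digestion products removed, expect an A260/280 of roughly 0.5–0.7, or higher if DNA remains.
6. If digestion fails, try anion exchange, or else 4–8 M urea washes on the column and refolding. This advice comes from other proteins, so repeat step 5.
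7. Enter "weak" or "none" in the table only for soluble, RNA-free batches.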